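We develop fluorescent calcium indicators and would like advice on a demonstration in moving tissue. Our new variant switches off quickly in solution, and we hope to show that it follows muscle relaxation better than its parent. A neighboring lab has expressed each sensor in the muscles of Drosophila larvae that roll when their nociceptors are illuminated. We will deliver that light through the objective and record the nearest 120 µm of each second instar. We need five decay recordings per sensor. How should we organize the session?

The usual approach would be to film ten rolls per sensor and expect half to show relaxation, but that would probably leave you with one or two. Larvae roll toward the side receiving nociceptive input. With your illumination, about four fifths of rolls show the facing muscles contracting into the C-bend, while relaxation happens beyond your imaging depth.

Ask your neighbors for larvae in which light activates the downstream Goro command neurons, since these can present either phase. With the existing stocks, schedule about thirty rolls per sensor. Use the same trigger for both sensors.

Film at about 60 frames per second. Classify each roll by whether the facing muscles shorten into the bend or lengthen out of it, noting direction separately, and report those counts before excluding any. Measure decay only in tracked muscles from lengthening views. A signal lost inside the bend reflects muscles blurring together and tells you nothing about sensor speed.

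These proportions are not established across preparations, so keep a running count and adjust the schedule.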